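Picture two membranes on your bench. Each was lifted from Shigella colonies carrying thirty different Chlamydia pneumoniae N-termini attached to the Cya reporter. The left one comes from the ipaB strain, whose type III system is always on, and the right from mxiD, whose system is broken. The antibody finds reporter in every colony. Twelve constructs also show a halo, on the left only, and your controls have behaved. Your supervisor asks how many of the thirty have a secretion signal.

Put the other eighteen into liquid culture before you answer, including those without a hint of a halo. Plates can prove secretion, but they cannot rule it out. With a promising candidate list you might overlook something like a third of the signals, though other lists may hide fewer.

Harvest both strains in exponential growth, separate cells from medium, concentrate the medium about 25-fold relative to the cells, and blot for Cya. For every construct, check that cAMP receptor protein stayed inside, so nothing burst, and that ipaB released IpaD, so the machinery worked.

Now, does any band in the medium count? No, because a hugely expressed fusion can leave a trace there without having a signal. Using unsaturated bands, divide the medium's intensity by how many times more culture its lane represents. Divide that corrected value by itself plus the cell intensity. This fraction has no validated cutoff, so run known positives and negatives alongside.

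A clear share from ipaB alone is positive. Absence, or a trace despite enormous expression, is negative. If mxiD releases it, or expression or controls fail, withhold judgment.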